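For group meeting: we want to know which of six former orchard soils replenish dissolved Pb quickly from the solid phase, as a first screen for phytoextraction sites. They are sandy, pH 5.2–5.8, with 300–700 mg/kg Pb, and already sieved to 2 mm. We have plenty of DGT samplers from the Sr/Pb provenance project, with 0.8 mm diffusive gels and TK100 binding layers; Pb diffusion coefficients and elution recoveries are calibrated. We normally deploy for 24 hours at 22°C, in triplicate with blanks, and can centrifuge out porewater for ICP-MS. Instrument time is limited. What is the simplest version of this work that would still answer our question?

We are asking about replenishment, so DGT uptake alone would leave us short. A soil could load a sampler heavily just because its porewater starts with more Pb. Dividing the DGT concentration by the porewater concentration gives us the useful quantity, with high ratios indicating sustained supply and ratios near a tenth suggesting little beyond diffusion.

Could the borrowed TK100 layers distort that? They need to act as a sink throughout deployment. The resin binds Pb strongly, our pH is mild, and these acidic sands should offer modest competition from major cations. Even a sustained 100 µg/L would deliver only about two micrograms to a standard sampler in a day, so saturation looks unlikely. But does the layer only remove metal, or does it also put something into the soil? The ratio describes native resupply only if the soil chemistry is left alone, and our diffusion and elution calibrations do not test that. TK100 contains an acidic phosphate extractant that exchanges protons for cations. Our acidic sands probably have little buffering, and a fall in pH at the window could release sorbed Pb and imitate fast replenishment.

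Whether that matters within a day cannot be worked out from these facts, and had to be measured experimentally. TK100 tends to give Pb ratios several times those from Chelex, and up to about tenfold in weakly buffered soil. The evidence is limited and acidification is only the likely cause, but an excess that varies by soil could reorder our sites even with tight triplicates.

We will therefore obtain Chelex samplers and run one 24-hour deployment at 22°C in triplicate, with filtered porewater from the same equilibrated pastes. That makes eighteen eluates and eighteen porewaters, plus blanks, in one session. We will rank by the Chelex ratio and keep the TK100 for provenance work.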